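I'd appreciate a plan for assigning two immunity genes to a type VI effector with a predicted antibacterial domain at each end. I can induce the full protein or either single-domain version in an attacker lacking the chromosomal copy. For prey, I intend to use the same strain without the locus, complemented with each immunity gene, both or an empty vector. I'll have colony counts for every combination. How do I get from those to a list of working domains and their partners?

Begin as you propose, adding empty-vector and secretion-deficient attackers. A truncation blocked by just one gene gives you a pair, and two pairs finish the job.

Don't cross off a domain that fails to kill, however. Kin can survive an active domain without its immunity protein, as they do with one Aeromonas effector, so your counts could hide an entire pair.

For any such domain, verify secretion and produce it inside a second species, adding a periplasmic signal if it targets the wall. Compare it with the secretion domain alone. Try E. coli, without assuming it is sensitive. If growth is normal, check expression and list the activity as undetermined.

If it is toxic, prepare an attacker whose other antibacterial effectors won't drown out the signal. Find them by comparing secretomes with and without a working apparatus, and remove them while leaving immunity and structural genes. Killing of the new prey should vanish, then return with your full effector.

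Finally, rebuild your immunity panel in that species, raise induction in the stripped attacker, and take the missing assignment from that competition.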